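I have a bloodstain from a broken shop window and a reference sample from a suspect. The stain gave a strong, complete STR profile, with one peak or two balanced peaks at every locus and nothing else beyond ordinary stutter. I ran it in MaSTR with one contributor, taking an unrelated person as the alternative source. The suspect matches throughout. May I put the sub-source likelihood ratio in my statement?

Most analysts would take the sub-source figure and report it, and here that is correct.

That figure, MaSTR's Simple LR, causes trouble in mixtures with several unknown contributors. It combines loci without keeping a person in the same contributor position, and it can favour inclusion of non-contributors when the model contains one person too many. Such mixtures call for the Overall LR, labelled "sub-sub-source", which averages whole-profile LRs over positions.

Your stain is plainly from one person, and you modelled it that way. There is no second position to switch to and no spare component to fit. With N = 1, the formula (1/N) × Σᵢ Πₗ LR(i,l), for positions i and loci l, reduces to the product of the locus LRs. The two statistics are therefore the same quantity.

Review your controls, confirm the allele frequency database and population settings, and send the result for routine technical review. State that it compares the suspect with an unrelated person as the source of the DNA.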